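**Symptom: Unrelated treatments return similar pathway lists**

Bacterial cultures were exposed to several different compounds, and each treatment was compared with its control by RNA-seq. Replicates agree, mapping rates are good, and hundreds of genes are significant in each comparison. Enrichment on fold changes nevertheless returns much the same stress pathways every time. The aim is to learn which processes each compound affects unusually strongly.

**Likely cause:** Genes differ in transcriptional plasticity (TP), their variability across conditions. Plastic genes dominate log2 fold change (LFC) rankings and crowd out constrained ones. Shrinkage handles replicate noise and leaves this tendency in place.

**Remedy:** Obtain a normalized, quality-filtered compendium of several hundred diverse samples from the same species. Fit each gene's standard deviation of log2(RPKM + 1) against its mean by LOESS (span 0.7, degree 1). Add the average fitted value to each residual to obtain TP.

Among genes with adjusted P < 0.05, fit log10|LFC| against log10(TP), one direction at a time (span 0.5, degree 1). Run preranked enrichment on sign(LFC) × (10^e + 10^m), with e the residual and m that direction's mean fitted value.

**Verification:** The Spearman correlation between TP and absolute score should fall from positive to near zero. Revisit the span if it does not. Validation of this approach is limited, so show conventional results too and test new hits independently.

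**Exceptions:** Leave rankings unadjusted if you lack a diverse compendium or enough significant genes, if LFC is unrelated to TP, or if absolute change is your interest.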